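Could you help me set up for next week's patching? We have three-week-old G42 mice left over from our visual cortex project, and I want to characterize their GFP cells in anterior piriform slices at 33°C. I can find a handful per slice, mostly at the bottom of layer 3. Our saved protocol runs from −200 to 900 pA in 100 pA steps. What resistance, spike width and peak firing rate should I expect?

A forecast copied from visual cortex would put resistance about sevenfold too low and peak firing threefold too high. G42 captures only a subset of interneurons, and your few, deep cells suggest a different subset here. Expect adapting cells of roughly 450 MΩ, with 1 ms spike half-widths and maximum rates near 70 Hz. They are not fast-spiking.

Change the protocol first. Step size is the desired voltage change divided by resistance, so 4.5 mV takes just 10 pA. Your first depolarizing step could already exceed rheobase. Use 5–10 pA increments for passive properties and 10 pA near threshold.

Then establish identity. Compare density and depth with PV-Cre labeling, and patch neocortical GFP cells in the same slices to check your technique. Record piriform PV-Cre cells too, z-score the passive and firing properties, and cluster with Ward's method. If the G42 cells separate, do not present them as typical parvalbumin cells.

These expectations rest on limited juvenile data, so allow for wide scatter. Stain for parvalbumin as well, since its expression in these cells is unsettled.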